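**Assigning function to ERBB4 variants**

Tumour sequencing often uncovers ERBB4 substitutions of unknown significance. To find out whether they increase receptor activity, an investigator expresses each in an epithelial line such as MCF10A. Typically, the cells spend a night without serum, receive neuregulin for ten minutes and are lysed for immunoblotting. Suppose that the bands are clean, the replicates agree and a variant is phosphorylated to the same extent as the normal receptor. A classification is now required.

This result leaves the variant undetermined. Even a strongly transforming receptor can resemble wild type after acute stimulation, and good replicates cannot correct that blind spot. Phosphorylation should be measured under the prolonged deprivation in which growth is tested.

Seed early-passage cells sparsely, including vector, wild type and a known activator such as S303F. The following day, wash them into EGF-free medium that retains 10% serum and the other supplements. Maintain each line for eight days, with and without 50 ng/mL neuregulin-1β, on a common feeding schedule. Blot for phosphorylated receptor, total receptor and a loading control, then calculate within each condition:

Relative phosphorylation = (variant phospho/total) ÷ (wild-type phospho/total)

Values reproducibly above one indicate activation, ideally supported by increased growth in the same media. A negative is informative only if the known activator separates, and it still requires a second model, such as IL3-deprived Ba/F3 cells.

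The evidence for this schedule is limited, and neither a mechanism nor a fold-change cutoff is established. For other cell types, choose the duration from a deprivation time course comparing S303F with wild type.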